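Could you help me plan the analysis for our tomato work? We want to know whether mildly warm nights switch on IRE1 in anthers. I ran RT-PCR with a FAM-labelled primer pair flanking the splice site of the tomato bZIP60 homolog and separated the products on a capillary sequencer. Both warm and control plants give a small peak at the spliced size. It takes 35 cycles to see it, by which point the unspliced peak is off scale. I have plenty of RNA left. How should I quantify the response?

First find out how much of that peak you get from tomato genomic DNA, which contains no spliced molecules. PCR across the bZIP60 splice site can generate a small, reproducible product of spliced size from unspliced template, probably because of the double hairpin there. It could account for your whole signal. This is known from Arabidopsis, so you need to measure it in tomato. Water and no-RT controls cannot do that, because they lack amplifiable unspliced template.

1. Amplify replicates of genomic DNA beside the anther cDNA, approximately matching its unspliced template input. Keep the primers, polymerase, cycling and capillary run identical. If you can obtain IRE1-deficient plants, add their cDNA to cover reverse transcription artifacts too.

2. Dilute the template to look for conditions in which both peaks respond linearly. With your off-scale peak there may be none, and a saturated unspliced signal inflates any percentage.

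3. In that case, report copies. Transcribe spliced RNA in vitro, prepare a series starting with roughly 1 to 1,000 copies, and process it like the anther RNA. Fit peak area against copies over the linear range.

4. Calculate spliced copies per microgram as N × D / m − B. N is the interpolated copy number, D is the cDNA dilution factor, m is micrograms of input RNA, and B is the genomic DNA background on the same scale.

5. Only if both peaks prove linear, calculate f = spliced / (spliced + unspliced) from molar signals, and the same fraction b for genomic DNA. Percent spliced is 100 × (f − b) / (1 − b). Split any slower, probable heteroduplex peak equally between the forms.

6. Set a threshold three standard deviations above the mean background. Check that DTT-treated tissue is clearly positive and that any mutant corrects to about zero.

Compare night temperatures using the corrected values. Report samples below the threshold as "no splicing detected above background," which leaves lower activity possible.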